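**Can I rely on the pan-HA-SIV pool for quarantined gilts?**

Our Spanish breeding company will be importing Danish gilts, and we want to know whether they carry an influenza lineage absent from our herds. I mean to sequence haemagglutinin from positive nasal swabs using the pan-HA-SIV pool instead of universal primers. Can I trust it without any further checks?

**Best answer**

Yes, it is the right starting method, and its sequences identify the lineage. At least one universal set fails on most European pig swabs, even heavily positive ones, and the pool recovers some two thirds of those. Recovery occurs in avian-derived H1, human-derived H1, 2009 pandemic H1 and H3 as they circulated in 2015–2016.

Use all four pairs, at 5 pmol per primer, in a 25 µL one-step SuperScript III/Platinum Taq reaction. Hold for 30 min at 48°C and 2 min at 94°C. Run 45 cycles (30 s at 94°C, 30 s at 55°C, 40 s at 68°C), then 2 min at 68°C.

Your viruses are newer, so first sequence about eight swabs below matrix Cq 28, covering the relevant lineages, with both protocols and positive and no-template controls.

The pool cannot prove a lineage absent. Most swabs above Cq 30 fail, and a familiar lineage can hide a second in a mixed infection. Test every positive gilt by lineage-specific multiplex RT-qPCR, then use the pool on anything untyped or apparently new before deciding on release.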